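A dish of plant cells receives only solvent, yet forms more clumps of callus tissue than wild type does. The cells carry an inducible gene for making the hormone auxin, and its slight uninduced expression already promotes growth. Using that dish as the baseline conceals the gene's benefit.

A neutrophil bathed in gluconate instead of chloride is supposed to pass no anion current. Its channels nevertheless admit gluconate at a reduced rate. Someone measuring a tiny cation current in that cell records the two together and overestimates the one of interest.

Both methods turn an activity down and assume that it is gone, in settings where a little counts for a lot.

**Exercise**

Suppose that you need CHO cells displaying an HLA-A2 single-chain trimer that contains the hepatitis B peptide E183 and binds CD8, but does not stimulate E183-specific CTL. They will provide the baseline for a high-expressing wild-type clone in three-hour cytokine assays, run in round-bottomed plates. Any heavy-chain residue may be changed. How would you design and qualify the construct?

**Solution**

The molecule must remain present while one function vanishes, so any surviving fraction of that function is available for amplification. Weak TCR engagement is the counterpart of leaky transcription or gluconate flow, and the CTL, like hormone-responsive cells, probably need little. An incomplete mutant would inflate the baseline and shrink the apparent specific response.

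Which substitution suffices is a matter of observation. Choose V152E, counting from the mature heavy chain's first residue. It abolishes activation of E183-specific CTL and of an unrelated Gag-specific TCR. The published hotspot mutation K66A, like several other helix changes, leaves E183 recognition, and it can lower expression of another trimer despite its linked peptide. Test V152E in the cognate trimer, in clones as bright as wild type, requiring untransfected levels of CD107a, IFN-γ and TNF. To verify CD8 function, check that a nonstimulatory V152E trimer boosts responses to a small amount of coexpressed agonist.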